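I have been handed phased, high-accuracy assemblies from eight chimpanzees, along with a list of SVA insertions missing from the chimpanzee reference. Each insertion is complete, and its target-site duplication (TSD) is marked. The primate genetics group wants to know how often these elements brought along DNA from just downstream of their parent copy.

My first thought is to require 30 extra bases and one genomic hit, but that would undercount. Human SVAs can transduce as little as about 9 bp, often just the parent's TSD. I don't know how common that is in chimpanzees, so I need to look.

I'll align each insertion to its subfamily consensus and keep everything between the element and its downstream TSD, except poly(A) and isolated tail substitutions. For pieces too small to map, I'll shortlist parents by shared variants and align the whole insertion to them, flanks included. A call requires the extra bases to match directly after the parent's tail, beginning with the parent's TSD. Unrelated SVA flanks will show how often this happens by accident.

Longer pieces may hit several places because sibling insertions carry them too. I'll set aside hits followed by poly(A) or sharing a TSD pair with an SVA. The remaining locus is the likely origin, which I can check using human as the outgroup.

Unmatched pieces stay unresolved, and the group gets rates with and without the short calls.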